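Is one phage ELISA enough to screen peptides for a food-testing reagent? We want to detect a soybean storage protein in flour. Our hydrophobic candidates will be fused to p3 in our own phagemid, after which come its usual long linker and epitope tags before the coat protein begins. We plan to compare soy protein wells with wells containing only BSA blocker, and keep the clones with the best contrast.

It is enough for clean binders, but retest sticky ones. For one IgG-binding peptide in milk-blocked wells, pIT2's long tagged linker raises background, while three alanines lower it and preserve binding. That is not established for your system, so compare directly. Put each sticky peptide on three alanines and titrate both versions at matched virion numbers on soy protein and BSA alone, using anti-phage detection and non-displaying controls for each vector. Adopt the short spacer if background drops and contrast improves across dilutions, even if target signal also falls.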